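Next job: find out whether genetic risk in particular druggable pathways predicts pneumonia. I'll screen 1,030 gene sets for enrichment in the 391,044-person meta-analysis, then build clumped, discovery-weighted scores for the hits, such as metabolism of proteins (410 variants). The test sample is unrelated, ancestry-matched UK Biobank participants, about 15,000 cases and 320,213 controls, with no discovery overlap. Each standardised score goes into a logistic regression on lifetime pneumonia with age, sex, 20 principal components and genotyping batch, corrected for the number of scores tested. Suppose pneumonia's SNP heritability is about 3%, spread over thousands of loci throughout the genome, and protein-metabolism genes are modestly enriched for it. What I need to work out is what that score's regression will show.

Your test sample gives a standard error of about 1/√14,300, or 0.008, in log odds per standard deviation. The tighter limit is noise in the discovery weights. With 3% heritability spread so thinly, a genome-wide score might explain roughly 0.2–0.4% of liability. If your 410 variants capture several percent of that, they explain around 0.01–0.02%, giving a log odds ratio of roughly 0.02–0.03.

Could the score merely track overall genetic risk? In unrelated, ancestry-matched people, it is nearly independent of variants outside its own linkage blocks. Its correlation with a genome-wide score, perhaps 0.1–0.2, arises mainly because that score contains the same loci. Adjusting for a score that excludes those regions should therefore change little. Selecting among 1,030 sets inflates the discovery enrichment, but cannot manufacture association in independent participants.

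Expect a small positive association, with an odds ratio of roughly 1.02–1.03 per standard deviation and z around 2.5–3.5. That has a reasonable chance of surviving correction for a handful of scores, though the margin is slim. It would reflect real risk carried by variants in and near these genes, with negligible value for individual prediction. Claiming that this pathway outperforms comparable gene sets would additionally need matched random-set scores.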